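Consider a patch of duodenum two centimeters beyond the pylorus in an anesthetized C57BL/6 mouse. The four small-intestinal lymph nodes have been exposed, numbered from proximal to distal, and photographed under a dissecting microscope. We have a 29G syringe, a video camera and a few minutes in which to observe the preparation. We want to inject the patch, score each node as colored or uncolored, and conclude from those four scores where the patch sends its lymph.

A node scores positive when tracer occupies tissue that it serves and enough travels onward to be seen. For the scores to describe our patch, the tracer must therefore have little spread and rapid uptake.

Let spread be large, as with 2% Evans blue or Chicago blue. Color then extends beyond the patch's own pathway, and extra nodes can score positive. Let uptake be negligible, as with India ink or graphite. The spot is now compact, but all four nodes score negative regardless of anatomy. Neither set of scores locates the destination.

We need the remaining case, a compact spot with fast transport, and black Chinese calligraphy ink supplies it. Start the video, advance the needle flat with the bevel up, and raise a subserosal pocket with 10 µl. Color should arrive in seconds. Score at one minute, expecting only the first node for duodenum.

These properties are known qualitatively, from one brand per ink, with AMI the successful one. Verify yours beforehand in another mouse's ileum, where the fourth node should darken within a minute.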